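When you size primary full-thickness macular holes by optical coherence tomography, scan pattern changes the answer. On the Heidelberg Spectralis, 19-line horizontal rasters give a minimum linear diameter about 50 µm smaller on average than radial scans, for experts and trainees alike. With cutoffs at 250 and 400 µm, relying on the raster puts about one hole in five in a different size group.

The minimum linear diameter is the narrowest gap within the hole's widest meridian. On radial scans, that meridian lies more than 15° from horizontal about three quarters of the time, so horizontal lines likely miss the long axis of an oval hole. Widely spaced lines could also explain much of the shortfall by missing the hole's center. Centered radial scans address both problems.

Acquire 24 radial sections, manually centered on the hole, and choose the section where the hole is widest. Measure its narrowest gap parallel to the pigment epithelium, avoiding any operculum. One workable setup is to steady fixation with a target for the other eye, reject decentered scans and measure in the 1:1 µm display. Expect broadly similar repeatability to rasters, with less experienced readers less repeatable in both modes. Readers can disagree by up to about 60 to 80 µm in either mode, and close agreement cannot exclude a shared scan bias.

The shortfall is not established for dense rasters, other devices or secondary holes, but add a radial scan there too, since it costs little.

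If you have only horizontal scans, report the raw values and flag holes just below a cutoff as possibly larger. The difference between modes varies widely, and a fixed correction is unvalidated. Before adjusting anything, scan 10 to 20 eyes both ways and plot the radial-minus-horizontal difference against size. If it is similar across eyes and sizes, try adding your own mean difference as a rough estimate.

Horizontal readings remain right when a protocol requires them or when you compare with trials or guidelines built on them, particularly as radial sizing is not established as closer to true size or better at predicting surgical outcome. They also suffice for grouping a hole already well above 400 µm, or a known round hole scanned through its center.

Otherwise, record the scan mode with every value, and size each hole by the narrowest gap in the widest section of a centered radial scan.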